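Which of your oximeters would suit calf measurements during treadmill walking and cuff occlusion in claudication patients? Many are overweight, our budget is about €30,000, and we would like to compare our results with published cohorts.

I don't sell instruments, but my first choice would be a wireless Artinis PortaMon. It suits treadmill walking and appears in published claudication studies. Your budget should cover one, and possibly one per leg, but get a current quote including software and a rapid cuff inflator.

The main limitation is fat. Sensing depth is roughly half the source-detector spacing, so about 2 cm at 40 mm. Measure fat over the medial gastrocnemius by ultrasound, expecting blunted responses above about 10 mm and little muscle signal near 20 mm. Calves are often reasonably lean even in overweight patients.

There are three alternatives worth considering:

1. Choose a fibre-based system such as the Artinis OxyMon if you need wider spacing and can tolerate cables.
2. Consider frequency-domain or time-domain equipment if absolute values matter most, though it may exceed your budget. A standard time-domain fit still mixes fat with muscle, so don't assume it will show a larger fall.
3. Moxy is cheaper if you need many sensors, but its shorter spacing is less suited to thick fat.

Saturation values are not interchangeable between devices or even generations, and occlusion slopes can differ widely even when resting values agree. Match the model and treadmill protocol used in your key comparison papers where you can. Timing measures, such as recovery half-time, transfer best.

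Before buying, borrow a unit and try walking and thigh occlusion in several of your heaviest patients, avoiding cuffs over bypass grafts or stents.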